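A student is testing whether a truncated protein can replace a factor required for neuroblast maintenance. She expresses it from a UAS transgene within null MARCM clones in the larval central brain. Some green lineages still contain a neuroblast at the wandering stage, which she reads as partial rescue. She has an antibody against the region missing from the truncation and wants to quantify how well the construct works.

1. Why must she first genotype each clone with that antibody?

Neuroblasts can heritably stop expressing intact tub-GAL80, creating green heterozygous lineages that look rescued. She should identify clones lacking endogenous protein, blind to phenotype, and compare those with verified mutants lacking the construct.

2. Would detecting the construct suffice?

No. GAL4 drives it in true and false clones alike.

3. How can she gauge the background?

For each cross, she divides neuroblast clones per lobe in matched, unshocked siblings, including zeros, by the induced value. Roughly that fraction of surviving labeled neuroblasts could be heterozygous.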